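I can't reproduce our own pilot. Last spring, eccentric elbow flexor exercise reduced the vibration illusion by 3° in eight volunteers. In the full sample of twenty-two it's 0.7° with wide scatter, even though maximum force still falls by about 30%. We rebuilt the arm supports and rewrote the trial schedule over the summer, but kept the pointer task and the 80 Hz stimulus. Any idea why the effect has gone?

My best bet is that the pilot overestimated the effect, as small studies that get followed up often do. Compare the two estimates directly, with a confidence interval on their difference, because 3° and 0.7° may be quite compatible. The 30% force loss suggests the exercise is working, but doesn't guarantee a change in spindle responses. Still, both summer changes could be hiding a real effect.

I'd check the schedule first. Shorter rests or different movements between trials change vibration aftereffects and muscle thixotropy, which can shift judgements by several degrees. Strength tests just before illusion trials matter for the same reason. Put those after the illusion block, allow two minutes between vibrations, and start each trial with the same brief, gentle flexor contraction at the test angle. Restore the pilot's delay after exercise too, since fatigue, swelling and soreness follow different time courses.

The new supports may have changed the elbow angle or left people holding some of the arm's weight. Contraction weakens the illusion, and a weakened muscle needs more activation for the same load. Match the old posture, confirm relaxation with EMG, and check vibrator position and strap pressure before and after exercise.

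Your quickest clue is in the pre-exercise data. If the illusion is smaller or noisier from trial to trial than last spring, suspect the method. Deterioration across a block points to the schedule, while a difference from the first trial points to the supports. Plot unvibrated judgements separately, since exercise can shift the baseline you subtract.

If something differs, cross old and new supports with old and new schedules in about six unexercised people before repeating the exercise study. Use fresh volunteers for that repeat, because one eccentric bout protects against damage for weeks to months. If the baselines and timing agree, treat 0.7° as your better estimate and report it with its interval, noting whether it excludes 3°.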